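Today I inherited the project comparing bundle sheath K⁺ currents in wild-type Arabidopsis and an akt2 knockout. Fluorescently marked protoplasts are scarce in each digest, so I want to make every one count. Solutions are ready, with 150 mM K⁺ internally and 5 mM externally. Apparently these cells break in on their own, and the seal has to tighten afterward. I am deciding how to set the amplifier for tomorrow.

My instinct is to wait near the K⁺ equilibrium potential, but without a prior gigaseal, that often lets inward current build until the cell is gone. I should dial in 0 mV before approaching and stay there, open K⁺ channels notwithstanding. The current should usually shrink and flatten within ten minutes. Then I can check resistance and access and give short pulses, separated by 20–30 seconds back at zero. The evidence is just one group's experience, so if I want a more negative hold, I will first compare survival on spare cells.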